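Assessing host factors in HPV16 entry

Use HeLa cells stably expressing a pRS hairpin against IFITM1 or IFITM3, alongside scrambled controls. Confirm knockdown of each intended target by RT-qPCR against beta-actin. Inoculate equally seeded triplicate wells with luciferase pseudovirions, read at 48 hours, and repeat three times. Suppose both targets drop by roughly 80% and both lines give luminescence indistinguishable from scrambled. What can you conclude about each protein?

Let's imagine that one of these proteins really does affect entry and we missed it. Where could that happen with good qPCR results? We checked only each intended target, and IFITM1 and IFITM3 are similar enough that one hairpin might silence both. That would matter if we saw a phenotype and had to assign it. Here we have none, and each intended target fell regardless. To produce a false negative, cross-silencing would have to remove opposing effects that happen to cancel in both lines, which is unlikely. If both proteins restricted entry, losing them together would make the effect easier to see.

Next, we measured RNA, while the virus encounters protein. Stable knockdown gives the protein time to fall, so slow turnover is a poor explanation. Could the remaining fifth do the whole job? That is possible for a required factor present in excess, but IFITM restriction generally depends on abundance, so we would expect a fivefold drop to relieve any substantial restriction. This limits us to a claim about depletion from the starting level, which in untreated HeLa cells is below the interferon-induced level.

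So we can take the result as it reads. Reducing either IFITM1 or IFITM3 transcript by about 80% has no detectable effect on HPV16 pseudovirus infection, and neither protein appears to be an important individual restriction factor or a limiting entry factor at basal expression in these cells. We have not tested complete loss, redundancy between them or interferon-induced levels.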